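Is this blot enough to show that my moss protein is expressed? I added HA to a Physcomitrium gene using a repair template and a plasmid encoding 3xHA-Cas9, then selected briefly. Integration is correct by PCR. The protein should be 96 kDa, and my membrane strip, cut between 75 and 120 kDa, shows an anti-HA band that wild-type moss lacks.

Not yet, because your antibody also detects your Cas9, which wild type lacks. Tagged Cas9 can persist after selection, running near 168 kDa. In Plasmodium it can also give a presumed fragment near 95 kDa, though evidence is thin and moss needs its own check.

Repeat with a long gel and an uncut membrane, adding moss that expresses the same Cas9 without your tagged protein. That control must show the 168 kDa band. Accept your band only if both controls lack it. If bands overlap, use a target-specific antibody or verified Cas9-free plants.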